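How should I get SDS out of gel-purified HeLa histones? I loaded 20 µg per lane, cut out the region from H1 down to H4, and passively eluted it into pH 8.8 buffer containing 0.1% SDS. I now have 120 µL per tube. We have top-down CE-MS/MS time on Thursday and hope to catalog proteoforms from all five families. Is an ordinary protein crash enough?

The ordinary crash uses cold acetone, which in your basic eluate can leave you with no detectable H1 and a ladder of +98 Da peaks contaminating your catalog. The suspected culprit is base-driven acetone condensation. Don't count on ice or a shorter incubation to stop it.

Use trichloroacetic acid (TCA) at roughly 25%, which keeps H1 and gives a pellet you can redissolve. Drip 40 µL of 100% (w/v) TCA into each tube, invert and ice for 30 minutes. Spin for 10 minutes at 10,000 × g and remove the liquid. Give the acidified pellet two quick 500 µL washes with ice-cold acetone, spinning for 5 minutes at 16,000 × g. Keep every spin at 4 °C.

After 20 minutes of air-drying, dissolve in 100 µL of LC-MS water and dry under vacuum, so no acetone remains when you add 50 mM ammonium acetate, pH 9.

Budget for losing up to half overall, and watch H4 especially. The evidence is thin, so before Thursday, check on a gel that all five histones in a standard survive. Then compare its spectrum with the unprocessed standard.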